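A hasty reader, seeing a nuclear extract barely cut damaged DNA fixed to a plate, would call it poor in repair enzyme. Yet adding more extract makes matters worse, probably because other proteins cover the substrate, and decoy DNA restores activity. A weak reading may reflect the target's surroundings, and more sample can mean more interference.

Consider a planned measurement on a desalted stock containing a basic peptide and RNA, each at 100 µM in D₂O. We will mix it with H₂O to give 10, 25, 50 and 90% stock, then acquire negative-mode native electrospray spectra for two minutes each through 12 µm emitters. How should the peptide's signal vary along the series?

Each increase in target also raises the share of the liquid carrying it, and if that liquid hampers detection, the loss can outrun the gain. The stock resembles the extract, the peptide the repair enzyme, and D₂O the obstructing proteins. A falling curve could be misread as peptide being locked into condensates.

Expect the signal to fall well short of proportionality, and perhaps to disappear at 90% stock, while RNA remains visible. D₂O itself suppresses negative ions of peptides and proteins, and even 25% can cost a basic protein about tenfold in signal-to-noise. The probable mechanism is sodium adduction, so the decoy remedy does not transfer.

Prepare an identical stock in H₂O and repeat the series with the same emitter size, recording both polarities. At each concentration, compare the peptide's signal-to-noise between solvents. A gap that is much wider in negative mode, accompanied by sodium adducts, identifies suppression. Reduce it with emitters of about 1 µm, ammonium acetate or, if complexes need not survive, in-source activation near 100 V.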